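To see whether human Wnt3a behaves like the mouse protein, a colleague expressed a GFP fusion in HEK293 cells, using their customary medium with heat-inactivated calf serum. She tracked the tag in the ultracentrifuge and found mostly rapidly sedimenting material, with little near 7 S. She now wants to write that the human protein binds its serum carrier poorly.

That conclusion is premature, because mouse Wnt3a gives a similar profile when serum has been heated to 56 °C. Heating hinders formation of the afamin complex, leaving mainly large assemblies, which are plentiful anyway and apparently remain active and dissociable.

She should culture her cells with untreated serum, the same lot heated, and the heated lot plus purified afamin, then compare the 7 S area fractions. Rescue would implicate the serum. The evidence comes largely from mouse Wnt3a in L cells, so her system needs this direct check.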